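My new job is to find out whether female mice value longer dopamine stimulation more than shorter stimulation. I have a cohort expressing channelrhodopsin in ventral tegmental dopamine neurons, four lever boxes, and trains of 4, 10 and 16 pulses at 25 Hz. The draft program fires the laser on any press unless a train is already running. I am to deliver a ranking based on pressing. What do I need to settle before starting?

The main thing is what happens just after a train. In experienced males receiving uncued 10 ms, 20 mW pulses, trains of 4, 8 and 16 support similar pressing when the next is available straight away. They are probably pressing about as fast as they can. With a 1 s lockout, 16 pulses holds up, 8 slips to an intermediate rate and 4 sinks to floor. So a flat result from the draft program wouldn't tell me that my rewards are equal.

That separation isn't established for females, and results aren't uniform across labs, so I need to see it in these boxes.

First, I'll use the draft program to get everyone pressing steadily.

Second, I'll add a timer that starts at the end of each train. For 1 s, presses will be logged but earn nothing. Starting it at the press would leave a different wait after each train length.

Third, each female gets four conditions: 4 and 16 pulses, each at 0 and 1 s. I'll counterbalance their order across animals.

Fourth, I'll divide presses made outside stimulation by time outside stimulation. Trains earned would be the wrong score, since my own schedule limits them. If a gap between 4 and 16 opens or grows at 1 s, the draft program is hiding a difference.

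Fifth, I'll pilot random ratios averaging 5–10 presses with these same trains. In rats, those sort high from low frequencies, which doesn't guarantee that they sort durations. I'll keep the requirement moderate, because demanding 15 presses collapses mouse responding for a 15-pulse, 25 Hz train.

Finally, I'll bring in the 10-pulse train and compare all three, leaving any that share the floor unranked. I'm programming 1 s today and will revise that value from the pilot.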